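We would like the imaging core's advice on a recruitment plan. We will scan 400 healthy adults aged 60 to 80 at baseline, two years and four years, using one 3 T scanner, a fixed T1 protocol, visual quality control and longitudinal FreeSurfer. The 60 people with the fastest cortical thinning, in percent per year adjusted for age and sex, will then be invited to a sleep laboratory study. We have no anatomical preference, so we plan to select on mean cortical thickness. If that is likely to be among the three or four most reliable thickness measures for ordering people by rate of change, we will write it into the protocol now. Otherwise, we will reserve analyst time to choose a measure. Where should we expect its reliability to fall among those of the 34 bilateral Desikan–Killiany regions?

Ordering people by thinning depends on how much their true rates differ compared with the error in each slope. With three equally spaced scans, the fitted slope is just the last value minus the first, divided by four years. Healthy thinning amounts to only a percent or two over that time, so small disturbances at either visit matter.

My first inclination is to favour the mean, since averaging the whole cortex suppresses local surface errors. But that works only for errors that are independent across regions. Slight motion, hydration, head position and changes in tissue contrast can shift estimated thickness across much of the cortex together, and the mean keeps that shared error. Your single scanner and fixed protocol remove differences between sites and sequences, visual checks catch gross failures, and longitudinal FreeSurfer reduces processing noise. None of them removes a subtle shift affecting a whole session.

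I also have to ask what averaging does to the signal. People differ in where they thin, and the mean blends regions where rates vary widely with regions where they vary little. At these ages, I would expect several temporal and other association regions to have a wider spread of true rates, while being large enough to average away much of their own local noise. The mean can therefore have a small error and still rank people less well. Its excellent repeatability for thickness itself does not reassure me, because that rests on lifelong differences between people, which drop out of a slope. Adjusting for age and sex does not remove session error either.

I would therefore expect mean thickness to fall around the middle of the 34 regions, and quite possibly lower. I am unsure of the exact position, but fairly confident that you should not count on the top three or four. Selecting the fastest 15 percent makes this matter, since that tail will collect people whose first scan read high or whose last read low.

I would reserve the analyst time. Use it to compare the mean and the regions on the share of slope variance that reflects true differences, estimating error from each person's departures from a straight line, and fix the measure before drawing up the invitations.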